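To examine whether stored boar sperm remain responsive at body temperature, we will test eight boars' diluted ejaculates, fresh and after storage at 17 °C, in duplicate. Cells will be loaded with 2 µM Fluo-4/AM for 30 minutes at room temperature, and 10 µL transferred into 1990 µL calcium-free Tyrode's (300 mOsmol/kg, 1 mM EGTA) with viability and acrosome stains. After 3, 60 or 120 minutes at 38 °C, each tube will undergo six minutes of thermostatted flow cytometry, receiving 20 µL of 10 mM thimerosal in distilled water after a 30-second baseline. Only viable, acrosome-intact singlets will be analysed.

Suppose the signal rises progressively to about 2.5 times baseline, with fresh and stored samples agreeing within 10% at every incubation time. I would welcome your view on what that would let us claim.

Let's imagine we report preserved responsiveness and turn out to be wrong. Where could that have happened unseen?

We might blame the addition, since water or mixing could disturb both groups equally. But 20 µL into about 2 mL lowers osmolality by 1%, roughly 3 mOsmol/kg, far short of a meaningful hypotonic shock. EGTA leaves almost no external calcium to enter through stretched membranes, and mixing should give a brief blip or step. Neither plausibly explains a progressive 2.5-fold rise, whereas about 100 µM thimerosal acting on internal calcium stores does.

Next we look at the gate. If storage damaged some sperm so that they died or lost their acrosomes on warming, we would exclude them, and the survivors could look normal. That would mislead us only if we extended the claim to the whole dose. We already collect the data to report the eligible fraction at each time, and across each recording, alongside baseline fluorescence.

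So we can claim that viable, acrosome-intact sperm retain a thimerosal-evoked calcium rise after the tested storage at 17 °C, with a relative size within about 10% of fresh sperm through two hours at 38 °C. With external calcium chelated, that rise reflects mobilisation from inside the cell. Because thimerosal is a broad thiol reagent, the result does not identify a particular channel or establish fertilising ability, but the conclusion that this responsiveness is preserved stands.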